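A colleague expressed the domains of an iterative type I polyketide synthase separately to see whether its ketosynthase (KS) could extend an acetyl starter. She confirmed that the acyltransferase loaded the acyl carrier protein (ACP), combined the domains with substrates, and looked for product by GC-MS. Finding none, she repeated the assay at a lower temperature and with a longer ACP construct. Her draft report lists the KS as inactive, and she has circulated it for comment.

Repeat the assay with *E. coli* holo-ACP beside the native carrier at matched holo concentrations, and make that pairing standard from the outset. An excised ACP can accept substrate yet fail with its own functional KS. A free-standing type II carrier sometimes gives product when construct and temperature changes cannot, though how widely this holds is unknown. Confirm that both carriers load and that the KS is primed. Product that disappears without KS would overturn the report's conclusion. Should both carriers fail, record the result as inconclusive, question the KS fragment too, and assay the whole enzyme.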